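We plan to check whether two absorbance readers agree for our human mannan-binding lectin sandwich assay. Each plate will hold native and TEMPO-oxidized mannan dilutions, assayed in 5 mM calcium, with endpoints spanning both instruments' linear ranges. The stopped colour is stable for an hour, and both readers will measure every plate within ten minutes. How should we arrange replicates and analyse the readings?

Fading is the usual concern, but your reads fall well inside the stable hour. Running unlike samples in one buffer can also bias a ranking, much as a single indole dose can make a bacterial mutant seem to lack antibiotic protection that another dose would reveal. Your oxidized mannan may well read low, since 5 mM calcium can understate its binding and 30 mM or more recovers some.

That matters only when judging one polymer against the other. You are comparing each finished well with itself, and both instruments see the same colour. Keep your buffer, run triplicate wells on three days, and plot each well's between-reader difference against its mean, using acceptance limits chosen beforehand.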